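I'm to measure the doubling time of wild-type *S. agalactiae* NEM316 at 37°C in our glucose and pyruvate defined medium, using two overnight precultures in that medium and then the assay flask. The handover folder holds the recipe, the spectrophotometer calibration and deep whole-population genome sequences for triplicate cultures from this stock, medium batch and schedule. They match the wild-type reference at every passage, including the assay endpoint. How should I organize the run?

Two overnights plus the assay flask make three successive cultures in defined medium, and that catches my eye with NEM316. In a glucose and pyruvate recipe with 0.5 mM potassium, three cultures are enough to enrich mutants of *fabT*, the gene for the fatty acid synthesis repressor. A doubling time labeled wild type could then belong to a mixture.

The folder already answers that question, though. Its sequences come from entire populations, so they would reveal a mixture that a single colony might miss. They cover my stock, my medium and all three cultures, and *fabT* is wild type throughout. I have no reason to change the preculture or order more sequencing.

I'll take three independent cultures through the two overnights, inoculate the assay flasks at an OD600 of about 0.05, and read them against a medium blank. For each flask I'll fit the straight stretch of ln(OD) against time and divide ln(2) by the slope. Then I'll report the mean doubling time and its spread, with lag listed separately.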